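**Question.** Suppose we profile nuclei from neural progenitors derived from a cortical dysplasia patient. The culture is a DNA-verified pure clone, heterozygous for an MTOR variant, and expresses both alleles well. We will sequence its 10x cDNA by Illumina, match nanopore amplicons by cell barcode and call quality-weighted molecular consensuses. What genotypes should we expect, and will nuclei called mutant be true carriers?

**Model answer.** Too little transcript is the obvious concern, but both alleles are well expressed.

Accepting every supported mutant molecule does resemble procedures in which mistakes among many negatives inflate a rare class. In malaria parasites, for instance, technical failures to disrupt dispensable genes swell the list of supposedly essential ones. In mosaic brain tissue, barcode matching and consensus can similarly overcall mutant nuclei, probably through spurious molecules.

However, a false carrier call requires a noncarrier, and this pure clone contains none. Even a molecule assigned to the wrong nucleus lands on a carrier.

Expect mutant calls, which identify true carriers, together with some reference-only calls caused by sampling. With balanced expression, n real molecules miss the mutant allele with probability 0.5^n. Proceed with barcode matching and consensus as planned, and interpret reference-only nuclei as carriers whose variant went undetected.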